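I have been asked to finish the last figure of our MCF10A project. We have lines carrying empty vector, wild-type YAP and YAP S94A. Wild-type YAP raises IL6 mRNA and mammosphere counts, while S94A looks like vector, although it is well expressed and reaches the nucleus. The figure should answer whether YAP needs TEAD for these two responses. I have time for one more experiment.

The mutant can't settle this, because S94A also weakens association with serum response factor (SRF). It can abolish IL6 and sphere responses that removing TEAD actually increases. That evidence is narrow, so I'll test our own cells.

I'll knock down the expressed TEAD paralogs together in the vector and wild-type lines, confirming that CYR61 and ANKRD1 fall. Then I'll divide the YAP-minus-vector difference under knockdown by that under control shRNA. Near zero in healthy cells supports a TEAD requirement, while near or above one argues against it.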